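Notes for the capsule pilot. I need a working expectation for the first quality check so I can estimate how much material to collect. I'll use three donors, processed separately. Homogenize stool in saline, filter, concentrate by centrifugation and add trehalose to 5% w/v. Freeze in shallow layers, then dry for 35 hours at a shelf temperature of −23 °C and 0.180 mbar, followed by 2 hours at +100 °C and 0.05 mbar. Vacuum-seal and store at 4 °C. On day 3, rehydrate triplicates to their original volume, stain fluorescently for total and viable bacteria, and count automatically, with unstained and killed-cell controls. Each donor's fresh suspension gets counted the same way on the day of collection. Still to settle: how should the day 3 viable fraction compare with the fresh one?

Freezing and primary drying at −23 °C with trehalose would ordinarily cause a moderate loss of viability. The step that needs sizing is the two hours at +100 °C, since secondary drying of live bacteria usually runs at roughly 10–30 °C. Once the ice has gone, sublimation no longer cools the product. Vacuum slows heat transfer, but shallow layers should still approach shelf temperature within that time.

Dry cells tolerate heat better than wet ones, and trehalose helps. However, a few percent of residual water lowers its glass transition well below 100 °C, so the cake may soften as it heats. Extensive protein and membrane damage is likely in vegetative gut bacteria, with spores surviving preferentially.

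The stain may understate this loss. Assuming it reports membrane integrity, cells unable to grow can still exclude the dead-cell dye. Killed-cell controls establish the gate, but do not show that every cell scored as viable can recover.

As written, the day 3 viable fraction should be substantially below fresh for all three donors, with culturable survival possibly lower by orders of magnitude. Collection amounts should not be based on this cycle. The +100 °C entry should first be checked, since it could be an error for +10 °C, and secondary drying set to about 10–25 °C, extended if moisture requires. With that correction, retaining half the fresh viable fraction is a rough planning allowance, to be refined by staining and anaerobic culture of the first batch.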